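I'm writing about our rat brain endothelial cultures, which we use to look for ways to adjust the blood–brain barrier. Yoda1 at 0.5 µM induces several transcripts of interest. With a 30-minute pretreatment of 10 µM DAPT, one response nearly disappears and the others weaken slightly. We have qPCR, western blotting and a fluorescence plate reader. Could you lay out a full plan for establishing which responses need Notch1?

The slight losses need the most care. DAPT can lower Yoda1-driven calcium entry by something like 30%, which could weaken any calcium-sensitive transcript. The nearly abolished response is harder to explain that way. Steps 2 to 4 matter most.

1. Prepare vehicle, 10 µM DAPT and 5 µM GI254023X groups, each with and without Yoda1. Blot cleaved Notch1 at 30 minutes. Measure RNA at two hours, with Hes1, Hey1 and Dll4 as positive controls. Normalise to the common vehicle group, because inhibitors can push basal cleavage too near background for reliable fold changes.

2. Load parallel wells with 2 µM fura-2-AM for one hour and wash for 30 minutes. Keep your inhibitor doses and pretreatment time, and leave the drugs present while recording. Take a 60-second baseline, then add Yoda1. The 30% estimate rests on little evidence and may not apply to rat cells or pretreatment.

3. Subtract the baseline from each 340/380 trace and integrate over a fixed window that includes the sustained response. Subtract the matching control without Yoda1. The fraction lost is 1 − (inhibitor area / vehicle area).

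4. Compare the drugs. GI254023X inhibits ADAM10 and should suppress cleavage without a detectable calcium change. Verify both, then see which transcripts it reduces.

5. Knock down Notch1 alongside a non-targeting control, because both proteases have additional substrates. Repeat the calcium and RNA measurements.

6. If DAPT lowers calcium, avoid subtracting one percentage from another, since transcription may respond nonlinearly. You can reduce Yoda1 until its calcium signal matches the DAPT wells and compare induction, although this control is unvalidated.

7. Assign a response to Notch1 when the calcium-sparing interventions, including knockdown, also diminish it. If they block cleavage but only DAPT affects the transcript, suspect weaker entry. Report any modest DAPT effect that lacks follow-up with that alternative stated.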